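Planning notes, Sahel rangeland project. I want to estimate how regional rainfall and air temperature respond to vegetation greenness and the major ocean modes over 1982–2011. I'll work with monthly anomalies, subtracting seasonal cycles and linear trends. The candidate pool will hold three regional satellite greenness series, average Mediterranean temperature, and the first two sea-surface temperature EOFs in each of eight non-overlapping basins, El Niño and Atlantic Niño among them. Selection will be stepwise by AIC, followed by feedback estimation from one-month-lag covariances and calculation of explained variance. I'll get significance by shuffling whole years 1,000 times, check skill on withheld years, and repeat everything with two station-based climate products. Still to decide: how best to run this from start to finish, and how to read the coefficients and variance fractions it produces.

Let's stand where the grass stands. Rain arrives, leaves expand over weeks, and they are still transpiring next month, whereas the atmosphere largely forgets its weather within two weeks. That gap lets our lag separate feedback from the rain that caused the greening. Soil moisture persists alongside the leaves, so our coefficient includes some of its effect. Dormant grass offers little signal, so we should check the growing season separately.

Could two EOFs per basin miss an ocean driver? It would need to be strong, persistent and largely independent of seventeen ocean predictors that already cover the main recognised influences. A large omission is unlikely, and adding third EOFs is an easy check.

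We can proceed as planned. We standardise the anomalies, select by AIC, then multiply the lagged response–predictor covariance by the inverse lagged predictor covariance matrix, checking that it is well conditioned. We repeat selection within every shuffle and training fold. Each coefficient gives millimetres per month or degrees per standard deviation of forcing, holding the other selected forcings fixed. Variance fractions describe linearly attributable monthly variability, excluding trends, and need not add up when predictors covary. We should expect modest fractions, probably larger for oceans than vegetation, and trust those that survive withheld years and both climate products.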